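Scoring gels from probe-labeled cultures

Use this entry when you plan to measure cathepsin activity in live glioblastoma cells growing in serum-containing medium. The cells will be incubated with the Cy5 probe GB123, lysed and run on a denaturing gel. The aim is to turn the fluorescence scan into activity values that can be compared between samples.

Adding up every band overstates activity, because these cells give a strong band near 66 kDa that needs no reactive warhead. It seems to be serum albumin.

1. Label parallel cultures with GB123 and warhead-free GB125, and run them side by side, because SDS-PAGE does not remove all warhead-independent labeling.
2. Exclude any band that is strong in both lanes, since it does not report activity.
3. If cathepsin L alone matters, use quenched GB119, which leaves a weak 66 kDa band but largely misses cathepsin B.
4. Quantify each cathepsin band separately, since they run well below the background band.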